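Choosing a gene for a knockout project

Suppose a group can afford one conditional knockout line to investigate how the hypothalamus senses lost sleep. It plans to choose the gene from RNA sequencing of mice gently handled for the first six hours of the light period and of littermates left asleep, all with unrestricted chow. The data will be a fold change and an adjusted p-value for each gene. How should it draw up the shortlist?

The hypothalamus tracks nutrition as well as sleep, so the top hit could commit the group to a year studying hunger. Even with chow available, handled mice can end up roughly 5% lighter than normal while barely increasing their intake. Laboratories disagree, however, and in some the mice eat over twice as much.

The shortlist therefore begins with a pilot. Record six-hour intake, net of spillage, and final weight in both groups four days ahead, one day ahead and on the day itself. If neither departs from baseline or controls, rank genes as usual. Extra eating calls for matched rations or no food in either group, followed by another weight check. Weight loss calls for trying a third group, undisturbed but fasted to an equal loss, with its sleep recorded. Dissect all groups as handling ends, before rebound feeding.

Genes that also respond to fasting may be metabolic. The remainder are stronger candidates, although this filter is unproven and handling stress could drive some of them. Choose the knockout target from that remainder.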